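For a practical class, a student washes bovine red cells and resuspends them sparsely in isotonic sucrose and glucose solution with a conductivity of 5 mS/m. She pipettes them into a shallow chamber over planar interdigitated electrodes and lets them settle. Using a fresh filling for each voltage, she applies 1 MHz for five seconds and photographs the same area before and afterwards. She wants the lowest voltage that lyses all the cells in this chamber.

Question 1. How do the changes in her photographs arise?

Answer. The electrodes produce a field that is strongest along their edges. It moves cells by dielectrophoresis and induces a voltage across their membranes. When a membrane breaks down, haemoglobin escapes and the cell fades to a ghost. Each pair of photographs therefore reflects both the applied voltage and where the cells sat during exposure.

Question 2. Does using motionless liquid make her overestimate the voltage needed?

Answer. It could in saline or PBS. Near 1 MHz, those media give negative dielectrophoresis, which pushes cells onto the weak-field electrode centres, where they survive. One must then pump cells across the edges and compare outlet with inlet at each flow speed.

Her medium, however, is only 5 mS/m, far less conductive than the cytoplasm. At 1 MHz, intact red cells in it experience positive dielectrophoresis and are pulled towards the edges. They reach the strongest field unaided, so her stationary test suits her question. She can see this directly by watching them gather along the edges at a low voltage.

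Question 3. How should she obtain and report the threshold?

Answer. She should complete an ordinary voltage series.

1. Load fresh suspension at the same cell density each time, and count intact cells in several areas.
2. Apply the chosen voltage for five seconds. Monitor temperature and discard runs approaching 50 °C, where heat itself damages red cells.
3. Recount after a fixed delay, scanning the chamber to make sure missing cells have not simply moved.
4. Calculate the lysed fraction as 1 − (intact afterwards/intact before), and check that an unpowered filling stays intact.
5. Rinse, let the chamber cool, and repeat, using steps of about 1 V near complete lysis.
6. Report the lowest voltage that leaves no intact cells in repeated fillings, along with conductivity, frequency, exposure time and electrode geometry.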